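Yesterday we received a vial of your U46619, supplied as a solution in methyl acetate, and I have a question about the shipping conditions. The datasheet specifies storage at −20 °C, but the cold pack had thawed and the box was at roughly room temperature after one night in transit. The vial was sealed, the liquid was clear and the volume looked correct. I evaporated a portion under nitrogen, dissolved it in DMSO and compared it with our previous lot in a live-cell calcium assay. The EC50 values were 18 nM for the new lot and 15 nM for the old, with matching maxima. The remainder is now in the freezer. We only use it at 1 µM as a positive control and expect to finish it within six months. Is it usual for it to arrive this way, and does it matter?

Yes, a thawed cold pack is common after overnight shipping, and it doesn't matter here. The −20 °C specification is for long-term storage, and U46619 in sealed methyl acetate tolerates a night at room temperature.

Your assay confirms it is fine. EC50s of 18 and 15 nM with matching maxima are within normal variation, and 1 µM is over 50 times either value, so go ahead and use it for the six months.

Keep the stock tightly capped at −20 °C and let it warm before opening, since methyl acetate evaporates readily and a cold vial collects moisture.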